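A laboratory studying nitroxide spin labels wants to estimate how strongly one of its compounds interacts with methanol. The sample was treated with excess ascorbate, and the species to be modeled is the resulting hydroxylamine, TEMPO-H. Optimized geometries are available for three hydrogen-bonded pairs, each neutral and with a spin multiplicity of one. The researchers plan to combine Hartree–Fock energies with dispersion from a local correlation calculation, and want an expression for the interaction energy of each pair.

Begin by writing each energy as a mean-field part plus correlation. Subtracting the fragments from the complex gives ΔE_int = ΔE_HF + ΔE_corr. Next, divide the correlation contribution into dispersion, nondispersive terms and triples. If the last two roughly cancel, what remains is the HFLD expression, ΔE_int ≈ ΔE_HF + E_disp.

Evaluating E_disp requires a restricted determinant, but nothing in the derivation imposes that on ΔE_HF. With an unpaired electron, the two spins experience different exchange fields, so unrestricted and restricted energies separate. The unrestricted energy is then the better default for ΔE_HF, unless spin contamination proves strong. That consideration would apply to the parent nitroxide.

Here the multiplicity is one, and both the hydroxylamine and methanol are ordinary closed-shell molecules. Both spins experience the same field, so the unrestricted equations reduce to the restricted ones and the distinction disappears. The usual single restricted Hartree–Fock (RHF) reference is correct:

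ΔE_int = E_RHF(pair) − E_RHF(TEMPO-H) − E_RHF(methanol) + E_disp.

Evaluate each monomer in the basis of the pair, take the dispersion from the pair's RHF orbitals, and repeat for all three geometries.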